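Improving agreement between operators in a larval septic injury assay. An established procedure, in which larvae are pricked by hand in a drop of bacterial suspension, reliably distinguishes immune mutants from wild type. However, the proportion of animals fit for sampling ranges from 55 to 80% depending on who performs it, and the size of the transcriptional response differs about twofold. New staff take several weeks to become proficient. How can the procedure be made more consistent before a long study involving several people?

I would standardize the needle and the inoculum first, because wound size and bacterial dose are the likeliest sources of both differences. Give everyone identical mounted minutien pins, with a sleeve as a depth stop, and replace them on a schedule. Prick briefly chilled, tightly staged larvae at one landmark and angle. Use one suspension per session at a fixed optical density and growth phase, remixing it and replacing the drop every ten larvae, since bacteria settle. Fix the time in the drop and the time to sampling as well.

Then have everyone prick larvae from one pool on three separate days, with one person processing the samples. Record survival, transcript levels and colony counts from surface-washed larvae immediately after pricking. Different counts point to dose delivery, whereas similar counts with different survival point to injury or handling. Agree on photographs defining "fit for sampling", because selection alone can shift the response.

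Early third instars often extrude gut or fat body in aqueous drops. If that explains your losses, try dipping them in bacteria, pricking under mineral oil to keep the organs in, and holding them in the oil on ice for ten minutes. Compare yield and dose before switching, as the gain is uncertain.

Film the best operator for training, and qualify staff against preset criteria, such as 75% usable animals in three consecutive runs. If dose still varies, microinjection gives better control, at the cost of equipment and speed.

Some difference will remain, so have each operator handle every genotype, blinded, with their own wild-type controls each session, and include operator and day in the analysis.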